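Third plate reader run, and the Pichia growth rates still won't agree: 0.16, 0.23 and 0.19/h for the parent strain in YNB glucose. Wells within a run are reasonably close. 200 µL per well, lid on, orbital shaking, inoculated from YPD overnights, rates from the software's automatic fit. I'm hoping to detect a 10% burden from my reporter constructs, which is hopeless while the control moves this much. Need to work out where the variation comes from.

My best bet is the automatic fit catching different parts of the curve as the inoculum varies between days. Close wells point to something shared by each run. In order, I'd check:

1. The fit. Overlay the three runs as log OD after blank subtraction, then refit over one straight OD window spanning at least two doublings. If the rates converge, it was the analysis.
2. The inoculum. Overnight age and YPD carryover both alter early growth. Preculture in YNB glucose and start from exponential cells at OD 0.05. Testing this beside the usual inoculum on one plate will show the effect. If your parent is X-33, also try 40 mg/L histidine in both preculture and wells. It grows slowly without histidine, so varying carryover could add to the scatter.
3. Oxygen and settling. Pichia is easily oxygen limited in 200 µL, which makes curves bend early. Compare 100 and 150 µL on that same plate, with faster shaking.
4. Temperature and evaporation. Prewarm to 30 °C, fill the outer wells with water and check for lid fogging.

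Then I'd run the parent on every plate, scatter positions, and express each construct relative to it, using three independent precultures on at least three days. Shared daily shifts largely cancel, so a 10% burden should be detectable if the ratios repeat within about 3%. Otherwise, the fallback is baffled flasks or a competition assay against the parent.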